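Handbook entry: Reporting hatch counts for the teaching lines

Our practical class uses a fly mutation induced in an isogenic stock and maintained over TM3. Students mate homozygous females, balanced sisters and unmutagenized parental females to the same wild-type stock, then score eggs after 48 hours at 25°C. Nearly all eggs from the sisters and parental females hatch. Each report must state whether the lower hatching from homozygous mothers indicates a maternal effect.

Hatch counts combine failures caused by the mutation with those caused by its background. When a subfertile parent disagrees with balancer sisters, separating these requires staging embryos. Here both hatch well, so the ordinary comparison holds.

1. Calculate 1 − (unhatched/total) for each genotype, because egg totals vary.
2. Report the mutant's deficit against each control with confidence intervals, since both are sound baselines.
3. Read a clear deficit as a maternal effect of the line. Skip staging, because there is no parental arrest to remove.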